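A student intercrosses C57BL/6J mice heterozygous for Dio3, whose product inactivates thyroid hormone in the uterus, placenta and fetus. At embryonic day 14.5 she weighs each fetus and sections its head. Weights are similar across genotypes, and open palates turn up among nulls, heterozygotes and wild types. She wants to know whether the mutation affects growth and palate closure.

Question 1. Do these observations show that the mutation is harmless?

Answer: They do not. Every fetus had a carrier mother and could have had mutant neighbors. If that environment slows development, even the wild types will be small and late, and comparing littermates will conceal it.

Question 2. Which animals and comparisons are missing?

Answer: She needs fetuses from two wild-type parents, bred at the same time as fresh intercrosses, using colony mates of matching age and parity. The two wild-type groups must stay separate. Intercross wild types minus these new controls estimates the shared effect, and nulls minus wild-type littermates estimates the genotype effect. Adding the two gives the full departure from normal. Between crosses, each dam counts as one replicate.

Question 3. If open palates prove commoner throughout the intercross, has she shown that excess hormone causes clefts?

Answer: She has not. Palates are normally closing around this age, so she should score them blind, plot the scores against weight, and look again near term to distinguish delay from clefting. Altered hormone exposure would remain a hypothesis, since these crosses cannot separate maternal, paternal and sibling influences.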